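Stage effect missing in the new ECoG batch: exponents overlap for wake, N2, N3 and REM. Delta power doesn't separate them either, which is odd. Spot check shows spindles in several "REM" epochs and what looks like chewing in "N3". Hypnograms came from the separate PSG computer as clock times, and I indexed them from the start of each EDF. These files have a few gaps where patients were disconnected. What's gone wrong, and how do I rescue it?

Your hypnograms are almost certainly misaligned with the ECoG.

- Gaps are the likeliest cause, shifting every label after a disconnection. Rebuild sample times from the EDF+D record timestamps or the acquisition log, or re-export with gaps padded.
- The computers' clocks may also differ. Match a shared artifact near each end of the night to correct offset and drift, and check daylight saving and midnight rollover.

To distinguish them, cross-correlate ECoG and PSG delta power within each continuous block. Lags that jump indicate gaps, while a constant lag indicates the clocks. Drop epochs spanning gaps, and confirm that spindles fall mainly in N2 before refitting. If timing is unrecoverable, rescore from the ECoG, treating REM cautiously without EOG and EMG.

If you fit a knee over about 1–45 Hz, N2, N3 and REM exponents may overlap even after realignment. Compare knee frequency, since these stages tend to shift the bend instead.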